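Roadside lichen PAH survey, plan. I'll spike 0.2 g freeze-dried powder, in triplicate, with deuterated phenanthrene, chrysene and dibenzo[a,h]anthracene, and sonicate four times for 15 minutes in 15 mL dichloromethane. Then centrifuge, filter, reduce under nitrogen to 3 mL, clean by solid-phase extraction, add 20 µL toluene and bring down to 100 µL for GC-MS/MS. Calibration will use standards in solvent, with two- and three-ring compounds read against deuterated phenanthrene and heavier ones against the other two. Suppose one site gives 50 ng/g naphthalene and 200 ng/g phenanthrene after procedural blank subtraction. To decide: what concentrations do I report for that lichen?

Your internal standards correct for losses only as far as each analyte behaves like its assigned standard. Phenanthrene and deuterated phenanthrene travel together through clean-up and evaporation, so their ratio survives even a substantial loss. The spike may extract more easily than native material, but four dichloromethane sonications of 0.2 g of powder should keep that difference small. The matched standard also compensates for matrix effects at injection, so solvent calibration is reasonable for phenanthrene.

Naphthalene is a different matter, because its vapour pressure is hundreds of times higher. You take about 60 mL down to 3 mL under nitrogen, then concentrate again to 100 µL. The toluene keeper helps prevent drying out, but it is absent from the first evaporation and won't equalise losses in the second. For 50 ng/g to be right within about 20%, naphthalene recovery would have to be at least four-fifths of phenanthrene's. As a rough estimate, I would expect 30–60% for naphthalene against 70–90% for phenanthrene. Recoveries of 40% and 80%, for example, would make a true 100 ng/g read as 50. Your solvent standards never undergo these losses, blank subtraction doesn't restore them, and triplicates can agree closely while all reading low.

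Freeze-drying can also remove naphthalene before you add any spike, so even a matched standard would only give you what remains in the powder.

Report phenanthrene as 200 ng/g dry weight. The naphthalene figure is probably a substantial underestimate, perhaps by around twofold, so either omit it or flag 50 ng/g as a semi-quantitative lower bound, without applying a guessed correction. To get a reportable concentration, add naphthalene-d8 before extraction, quantify against it, and check recovery with spiked lichen taken through the whole procedure. Add acenaphthene-d10 if you also want the lighter three-ring compounds, and compare an undried portion to assess the freeze-drying loss.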